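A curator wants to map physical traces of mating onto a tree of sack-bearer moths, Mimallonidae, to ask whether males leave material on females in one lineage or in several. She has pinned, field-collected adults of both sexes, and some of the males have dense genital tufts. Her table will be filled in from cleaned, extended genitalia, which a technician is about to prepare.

Males apparently leave loose setae in pouches beside the female's papillae anales, and extension can expel most of them. Thus, setae seen afterward equal setae originally held minus setae lost in handling. The remainder alone cannot reveal the original load, so false absences could enter the tree.

It follows that the technician must photograph each female retracted, before brushing or flushing, then extend slowly, save each side's contents and photograph again. Score the original contents after comparing them with the male's deciduous setae. Loss is poorly documented, so check it between images, and treat empty pouches as inconclusive.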